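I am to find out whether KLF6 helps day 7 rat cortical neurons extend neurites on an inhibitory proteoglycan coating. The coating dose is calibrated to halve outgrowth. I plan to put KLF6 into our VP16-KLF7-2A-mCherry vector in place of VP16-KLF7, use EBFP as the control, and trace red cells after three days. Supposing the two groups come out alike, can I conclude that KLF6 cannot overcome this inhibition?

The obvious worry is a coating so harsh that nothing could grow, but a dose that only halves outgrowth leaves plenty to measure.

I am less comfortable that I would be judging a natural protein by a modified version, in a design proven on its relative. Anything added for the sake of detection can change how much activity a gene delivers, and one family member may tolerate what another cannot. A negative result then has two possible sources, the biology and the construct.

My addition is 2A-mCherry, and my confidence in it comes entirely from VP16-KLF7. If it weakens KLF6, the groups will converge, and I will credit the coating with defeating a growth signal that I barely supplied.

In these neurons, KLF6-2A-mCherry can indeed lose most of KLF6's effect on length, although VP16-KLF7 works in that position. Nobody knows why, and the size of the loss is only roughly known. Equal lengths would therefore tell me little about inhibition.

I will use untagged, wildtype KLF6 with its stop codon in a CMV vector, and EBFP in the same backbone. Each gets a separate EGFP plasmid, at one part reporter to four parts test or control, with equal total DNA. I will plate both mixes with and without the inhibitor and stain for elevated KLF6 in green cells. Failure on the coating will be interpretable only if KLF6 lengthens neurites in the wells without it.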